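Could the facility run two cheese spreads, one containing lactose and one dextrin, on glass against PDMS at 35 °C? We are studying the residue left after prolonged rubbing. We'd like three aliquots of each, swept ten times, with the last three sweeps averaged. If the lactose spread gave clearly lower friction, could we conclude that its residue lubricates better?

Your protocol keeps only readings taken after the instrument has worked on the sample, and such readings can reflect the treatment as much as the starting material. In spreads, sliding appears to break the emulsion and deposit fat, lowering friction by an amount that depends on the recipe. That is why we describe intact products using first sweeps of fresh aliquots.

Your subject, though, is what rubbing leaves behind, so the late sweeps measure the right thing. We'll average sweeps eight to ten within each aliquot, then report the mean and standard deviation across aliquots. A gap well beyond that scatter would support your conclusion that the lactose spread's residue lubricates better under these conditions.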